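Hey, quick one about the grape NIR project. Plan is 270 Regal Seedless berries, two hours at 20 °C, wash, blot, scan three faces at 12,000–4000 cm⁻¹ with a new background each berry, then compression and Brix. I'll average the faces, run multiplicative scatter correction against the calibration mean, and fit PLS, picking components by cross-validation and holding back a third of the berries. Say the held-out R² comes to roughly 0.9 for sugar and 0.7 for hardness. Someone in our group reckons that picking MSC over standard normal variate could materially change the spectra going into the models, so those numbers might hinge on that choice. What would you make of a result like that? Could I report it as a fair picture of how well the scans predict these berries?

I'd start with what the two corrections do. SNV subtracts each spectrum's mean and divides by its standard deviation, while MSC removes an offset and slope fitted against the reference. Working through the algebra, I get that the MSC spectrum is the SNV spectrum divided by its correlation with the reference, apart from a scale and offset common to every berry.

So how far will that correlation fall below one? These berries are all one cultivar, roughly 80% water, and averaged over three faces, so I'd expect about 0.99 to 0.999 or better. That means scaling differences of roughly 0.1% to 1%, mostly at the low end, with the same band shapes retained. PLS might shift slightly, but a material change would need oddly shaped spectra, such as failed scans.

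I also wonder about temperature, since water bands move with it. A roughly 5 g berry has a thermal time constant of around 20 to 30 minutes in still air. If the berries are spread out, two hours gives four to six of those, leaving even refrigerated fruit within about half a degree of the room.

So yes, I'd report those numbers as a fair picture for these berries, with sugar predicted well and hardness moderately. Your MSC reference comes from the calibration set, and with components chosen there too, the 90 held-out berries are a proper test. I'd expect SNV to move R² by only a hundredth or two, within the sampling uncertainty. Give the prediction errors in Brix and hardness units alongside.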